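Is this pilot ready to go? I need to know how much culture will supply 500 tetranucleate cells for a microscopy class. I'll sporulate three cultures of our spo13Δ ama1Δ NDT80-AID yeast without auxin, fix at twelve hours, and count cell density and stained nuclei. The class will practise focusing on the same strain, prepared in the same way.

An idle degron in a mutant background catches my eye, since a tag can lower a protein enough to change mutants while leaving normal cells looking fine. Yours reduces Ndt80 about tenfold and accounts for much of the second division in this genotype. That would mislead anyone using your counts to measure what deleting AMA1 does.

You, however, are asking only how many such cells this strain supplies. Whatever the tag contributes to the pilot, it will also contribute to the class preparation, and no gene is being given credit. Run it as written. Multiply cell density by the tetranucleate fraction, divide 500 by that to get the volume, and add your usual allowance for handling losses.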